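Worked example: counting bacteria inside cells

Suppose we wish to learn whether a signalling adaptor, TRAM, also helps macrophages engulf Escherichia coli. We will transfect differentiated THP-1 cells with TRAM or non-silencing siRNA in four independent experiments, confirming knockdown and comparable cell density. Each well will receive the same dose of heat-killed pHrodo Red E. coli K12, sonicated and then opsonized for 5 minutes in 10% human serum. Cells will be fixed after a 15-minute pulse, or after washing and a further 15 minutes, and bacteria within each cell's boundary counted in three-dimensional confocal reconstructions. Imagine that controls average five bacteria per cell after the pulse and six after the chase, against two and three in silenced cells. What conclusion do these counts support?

The first thing to consider is what makes a bacterium count as internal. pHrodo was designed for live cells, where acidic phagosomes brighten it. Fixation collapses those gradients, so brightness in your samples will largely reflect the mounting buffer. That would undermine an intensity assay, but you are counting particles by their position in three dimensions. The dye stays attached and is dimmer at neutral pH without being wholly dark. Provided individual bacteria are detectable, a difference in acidification before fixation should not create the difference in counts.

Counting by position also relies on cells being thick enough to distinguish inside from on top. Confocal axial resolution approaches the width of a bacterium, so some particles on thin cell edges will be ambiguous. However, differentiated THP-1 cell bodies are several micrometres deep, and sonication limits clumps. Misclassification would have to account for three of every five control bacteria, while sparing silenced cells, to explain the gap. That is unlikely, particularly as the gap survives washing and a chase.

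Serum opsonization could let complement and antibody receptors mask a requirement for TRAM. Both groups receive the same particles, though, and a large difference remains, so this only limits what you can say about the receptor involved.

Your counts support the conclusion that TRAM contributes to efficient early engulfment of serum-opsonized, heat-killed E. coli by THP-1 macrophages. Silenced cells contain 60% fewer bacteria after the pulse and 50% fewer after the chase. Both groups gain about one bacterium after washing, consistent with already attached particles finishing entry, and silenced cells do not close the gap within 30 minutes. The counts do not separate reduced binding from slower internalization or address maturation and killing. A second siRNA or rescue would strengthen the assignment to TRAM.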